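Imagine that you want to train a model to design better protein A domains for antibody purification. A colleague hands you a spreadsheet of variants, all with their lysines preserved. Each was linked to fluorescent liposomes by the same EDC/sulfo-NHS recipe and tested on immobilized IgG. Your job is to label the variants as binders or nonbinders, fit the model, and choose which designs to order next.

Check those labels first, or your model may learn coupling chemistry. Even with lysines preserved, a few substitutions can leave a good binder dark, probably because less attaches or it faces inward. We don't know how often this happens, so mark the dim variants as unresolved. Put an identical Avi-tag on every variant and the parent, away from the IgG-binding surface. Biotinylate with BirA, remove free biotin, and load one streptavidin liposome batch equally, staying at or below the signal peak. Subtract each variant's blocker-only background, and train on those measurements.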